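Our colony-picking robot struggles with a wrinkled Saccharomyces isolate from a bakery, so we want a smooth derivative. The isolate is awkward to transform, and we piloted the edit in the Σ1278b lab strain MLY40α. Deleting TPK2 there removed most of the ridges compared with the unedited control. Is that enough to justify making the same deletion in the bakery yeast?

**Best answer:** A knockout's colony shape reflects the deletion together with every background mutation it interacts with, even when the control shares those mutations. MLY40α has a premature stop in RIM15 (1216G>T) that is hardly visible alone but turns the slight effect of tpk2Δ into a large one. Your pilot tested a double mutant.

Sequence RIM15 in your isolate and lab stocks. Repeat the pilot in a confirmed RIM15⁺ strain, such as the partner MLY41a. Plate several knockouts alongside that parent on yeast extract and peptone agar with 0.5% glucose, and score coded plates on day six. Keep ploidy and mating type equal, because in this lineage diploids are largely smooth and MATα haploids are a little plainer independently of RIM15. Expect most ridges to survive.

If your isolate has intact RIM15, the first pilot gives little reason to expect success. The interaction rests on qualitative scoring in the lab lineage, so test both single deletions and the double in the bakery background before relying on it.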